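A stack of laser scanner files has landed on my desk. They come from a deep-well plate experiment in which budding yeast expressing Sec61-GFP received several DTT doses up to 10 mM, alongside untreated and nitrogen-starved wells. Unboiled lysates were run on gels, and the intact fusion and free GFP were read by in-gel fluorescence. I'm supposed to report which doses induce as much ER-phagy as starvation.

Although the scanner reads fluorescence, I'm still measuring cleavage. DTT can disable the vacuolar proteolysis behind the lower band, so a dose that beats starvation might appear to lose. Autophagosome counts won't rescue me, because DTT sends ER whorls straight into budding yeast vacuoles.

I'll rerun the plate with a vacuole lumen marker and image cells at matched times. Each condition's score will be background-corrected vacuolar GFP over whole-cell GFP, less the untreated score, which includes uncut reporter. This measure is pH-sensitive and unvalidated, so I'll verify the deciding doses by electron microscopy.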